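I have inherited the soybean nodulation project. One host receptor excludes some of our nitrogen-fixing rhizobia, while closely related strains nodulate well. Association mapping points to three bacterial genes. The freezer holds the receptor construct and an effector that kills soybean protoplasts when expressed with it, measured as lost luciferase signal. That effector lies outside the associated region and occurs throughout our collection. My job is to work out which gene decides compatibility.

Why would a strain carrying that effector get in? I'll check that the nodulators' copies are intact and expressed. If so, the association might mark a suppressor, with the effector invisible because it never varies. Simply pairing candidates with the receptor would then give me three uninformative negatives.

My first plate therefore needs each allele, from nodulating and excluded strains, under two conditions: with receptor, and with receptor plus effector. I'll call the latter signal S. Receptor by itself supplies B, and receptor plus effector supplies D. Effector DNA stays constant, neutral plasmid fills the gaps, and duplicates without receptor will catch general effects on luciferase or survival.

For each protoplast batch I'll calculate (S − D)/(B − D). Light restored only by a nodulator's allele, with baselines unmoved, would support suppression. Receptor-dependent killing only by an excluded strain's allele would support recognition.

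The precedent comes from pathogens and doesn't establish that mutualists behave this way, so both explanations deserve wells. Afterwards I'll see whether the tested alleles match our nodulation records.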